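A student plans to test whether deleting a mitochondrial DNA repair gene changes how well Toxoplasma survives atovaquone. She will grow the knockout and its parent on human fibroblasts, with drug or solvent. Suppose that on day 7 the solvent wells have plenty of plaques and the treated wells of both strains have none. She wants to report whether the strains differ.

Should she stain now and report equal sensitivity, as most people would?

No. An RH-derived TgMSH1 mutant also matches its parent at this stage, yet shows severalfold higher survival on day 12.

What could the blank wells contain?

They can hold healthy vacuoles, visible at high magnification, whose parasites are presumably multiplying slowly.

How should she finish?

She should count the solvent wells now, leave the drug on and fix both treated sets around day 12. She should calculate 100 × drug plaques / solvent plaques, and report tolerance only if the knockout beats its parent.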